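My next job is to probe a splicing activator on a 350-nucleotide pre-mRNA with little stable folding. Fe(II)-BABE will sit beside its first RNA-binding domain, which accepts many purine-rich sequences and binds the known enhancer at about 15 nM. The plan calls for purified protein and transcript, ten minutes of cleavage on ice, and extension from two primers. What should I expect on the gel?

Tight binding at one place doesn't exclude binding elsewhere, and this protein will have a long, empty chain to choose from. Individually poor sites can collectively hold a lot of protein when nothing else claims them. Each of my stray activators will carry its own radical source, so I expect cuts at assorted purine patches, with the enhancer only modestly above them. I could mistake that for an extended interface, or overlook the enhancer altogether.

My instinct is to keep crude material away from radical chemistry. Yet dilute nuclear extract can make this kind of pattern clearer while preserving it, probably because its proteins block weak sites enough to repay the scavenging. I can't predict by how much.

I'll add a parallel set containing 9% splicing-competent extract, 1 mM ATP and 20 mM creatine phosphate. With RNA at 0.1 µM, I'll try 0.9 and 1.2 µM conjugate, since a dose that saturates purified RNA may fall short in extract. Each set gets a mock-conjugated cysteine-free control, and I'll keep the condition whose cuts rise most reproducibly above it.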